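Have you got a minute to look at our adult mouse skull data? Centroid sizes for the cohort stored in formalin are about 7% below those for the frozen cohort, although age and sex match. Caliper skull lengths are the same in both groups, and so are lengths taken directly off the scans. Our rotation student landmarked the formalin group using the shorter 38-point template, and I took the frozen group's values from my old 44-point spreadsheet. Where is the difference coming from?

The difference comes from the landmark counts. Centroid size is the square root of the summed squared distances from each landmark to the centroid, so adding points increases it even on an identical skull. For similarly distributed points, it scales with the square root of their number, and the square root of 38/44 is 0.93, which is your 7%. The calipers and scan lengths agree because the formalin skulls haven't shrunk.

If the 38 points are a subset of your 44, drop the extra six from your original coordinates and recompute centroid size. Use the raw coordinates in millimetres, before Procrustes scaling, and check that the landmark order matches. The gap should essentially disappear. If the templates only partly overlap, use the shared points for both cohorts. If you kept only the centroid sizes, landmark the frozen scans again with the 38-point template, since a square root correction is only approximate.

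Before comparing shape, have both of you landmark the same five to ten skulls, blind to cohort. Observer and storage method currently coincide, so a small difference in how you place points could look like a formalin effect.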